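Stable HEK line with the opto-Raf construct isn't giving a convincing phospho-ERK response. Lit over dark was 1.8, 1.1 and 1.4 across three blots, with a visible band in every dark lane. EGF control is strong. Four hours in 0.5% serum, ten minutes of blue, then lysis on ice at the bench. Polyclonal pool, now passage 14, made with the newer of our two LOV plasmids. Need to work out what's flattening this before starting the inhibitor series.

My best bet is stray light activating the dark samples, since I lyse at the bench and ERK responds within a couple of minutes. I'll keep plates in foil from starvation onwards, work under dim red light and lyse straight into hot SDS buffer.

Next is light-independent background, from residual serum or overexpressed Raf. Overnight starvation in 0.1% serum should reduce the first, while the second calls for sorting low expressers or picking clones. Third, the pool may have lost expression by passage 14, so I'll check the tag and thaw an early vial if few cells are positive. Finally, I could be underdosing or missing the peak.

One blot should separate these. I'll run parental and stable cells, each kept strictly dark, handled as before, or lit for 2, 5, 10 and 20 minutes at a measured 1 mW/cm² or so. I'll normalise to total ERK and keep the EGF lane unsaturated. If strict darkness clears the band, it was handling. A band in both lines suggests serum, while one stronger in the stable line means leak. Matching baselines with little induction point to expression or dose.

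If it stays flat, I'll sequence the newer plasmid and compare both transiently. Mutations that speed or slow LOV2 recovery raise dark activity in some fusions but not others, so if it carries one, I'll check the dark lanes at matched expression. Before starting inhibitors I want a reproducible threefold response, remembering that Raf inhibitors can paradoxically activate ERK.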